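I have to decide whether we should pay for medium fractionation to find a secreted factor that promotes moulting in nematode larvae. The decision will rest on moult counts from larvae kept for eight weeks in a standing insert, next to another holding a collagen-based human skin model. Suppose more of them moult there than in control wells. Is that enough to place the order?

Eight weeks in one well is what stands out. Over such periods, larvae beside these skin models can become embedded in cells and matrix despite separate inserts, so extra moulting might depend on contact. Outcomes aren't the same in every lab, which means checking ours. I'll give the model's cells a unique, stable label, keep larvae beside it or in separate wells beside cell-free gel, and image both after eight identically handled weeks. Marked cells on co-cultured larvae would mean separation failed, leaving a secreted factor possible but unproven. The order waits for those images.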